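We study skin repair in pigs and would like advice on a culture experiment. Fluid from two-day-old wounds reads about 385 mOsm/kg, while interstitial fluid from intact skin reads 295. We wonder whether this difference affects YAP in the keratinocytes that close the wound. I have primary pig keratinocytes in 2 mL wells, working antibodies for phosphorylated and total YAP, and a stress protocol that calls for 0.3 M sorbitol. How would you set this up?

Let your wound readings choose the dose. Added sorbitol in mM roughly equals injured minus uninjured osmolality, so you need 385 − 295 = 90 mM. Your protocol could give you the opposite answer. Near 0.1 M, inhibitory YAP phosphorylation can fall and target genes rise, while at 0.2 M and above LATS activation increases phosphorylation.

Make 1 M sorbitol in medium and add 198 µL to each 2 mL well. Give controls 198 µL of plain medium. Lyse at 20 minutes and measure phosphorylation at the sites matching human S127 and S381, relative to total YAP. Collect parallel wells later for CTGF and CYR61 transcripts.

Evidence for the mild response is thin, comes from transformed human lines, and is mixed across labs, so check it in your keratinocytes. Run 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time, then vary exposure separately.

If phosphorylation falls, test whether removing OXSR1 prevents the fall. Depleting NLK, which acts in strong stress, should leave it intact.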